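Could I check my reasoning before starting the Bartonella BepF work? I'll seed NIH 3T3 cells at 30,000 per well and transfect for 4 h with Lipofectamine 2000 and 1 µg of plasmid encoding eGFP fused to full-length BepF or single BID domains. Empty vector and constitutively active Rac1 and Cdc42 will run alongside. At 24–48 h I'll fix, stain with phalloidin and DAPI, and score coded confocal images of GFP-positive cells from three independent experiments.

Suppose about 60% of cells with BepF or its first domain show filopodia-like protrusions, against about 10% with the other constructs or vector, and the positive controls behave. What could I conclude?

If this result proved misleading despite good controls, one candidate cause would be actin rearrangement by eGFP or Lipofectamine. However, the inactive domain fusions carry the same tag and undergo the same transfection, yet match the vector at 10%. An artefact would have to add about 50 percentage points for just two constructs. Expression differences could make a negative domain look falsely inactive, but are unlikely to turn a generic tag effect into such a selective response.

The step the controls see least well is the identification of the protrusions. A cell that contracts or begins to die leaves actin-rich retraction fibres, which resemble filopodia after fixation. Active Cdc42 shows that real filopodia can be detected, but not that every thin projection is one. To explain the result, retraction would have to affect about half the expressing cells, and shrunken bodies or condensed nuclei should then be conspicuous in the same images. Protrusions on well-spread cells with normal nuclei would make this explanation unlikely, and the term "filopodia-like" already claims no more than the morphology shows.

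The supported conclusion is that ectopically expressed BepF induces filopodia-like actin protrusions in NIH 3T3 cells, and that its first BID domain is sufficient to do so. The other domains show no activity under these conditions, assuming comparable expression of intact fusions. Resemblance to the Cdc42 or Rac1 phenotype would suggest Rho-family signalling, but would not establish activation of either GTPase, a requirement for the first domain within BepF, or the same effect during infection.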